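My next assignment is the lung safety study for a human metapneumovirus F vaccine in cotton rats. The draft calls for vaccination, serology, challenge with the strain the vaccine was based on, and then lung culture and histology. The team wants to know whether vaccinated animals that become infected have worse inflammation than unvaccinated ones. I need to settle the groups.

Will any seropositive animals actually have infected lungs? With an A2-based Ad26 prefusion F vaccine against RSV, cotton rats with antibodies almost never do after A2 challenge. Tenfold more virus scarcely helps and tends to inflame control lungs too. Borderline vaccination plus B Wash 18537 solves it there, but for metapneumovirus that is only a lead. I will pilot a dose that seroconverts most but not all, randomizing to the matched strain or an existing isolate from another subgroup, with mock-vaccinated controls. If the matched strain often breaks through, it stays. If only the other does, I will adopt it and size groups from its yield.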